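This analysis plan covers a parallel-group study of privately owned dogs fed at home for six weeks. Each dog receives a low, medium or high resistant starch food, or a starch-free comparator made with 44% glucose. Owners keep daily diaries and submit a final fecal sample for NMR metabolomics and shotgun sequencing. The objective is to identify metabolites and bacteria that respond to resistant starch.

We will first summarize stool consistency, fecal dry matter, intake and weight change by arm. Heavy glucose feeding can cause diarrhea, probably osmotic, lowering fatty acids and altering bacteria whichever instrument measures them. Comparator contrasts would then mimic a starch benefit. Because published experience is mixed, the diaries will establish whether this happened here.

If it did, we will report diarrhea as the likely source of those contrasts and estimate starch effects among tolerated arms only. Similar profiles across those arms will mean no detectable effect within the range fed.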